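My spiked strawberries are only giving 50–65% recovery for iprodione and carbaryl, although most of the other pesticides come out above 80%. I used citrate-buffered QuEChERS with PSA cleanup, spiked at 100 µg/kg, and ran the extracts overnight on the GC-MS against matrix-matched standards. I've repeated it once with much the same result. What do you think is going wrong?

My best bet is degradation after the PSA cleanup. Both pesticides are base-sensitive, and PSA can push the extract above pH 8 despite the earlier citrate buffering, so they break down while queuing overnight. Separate the extract from the PSA promptly and add 10 µL of 5% formic acid in acetonitrile per mL. Treat the blank extract for your standards the same way, and cool the tray if possible.

The other likely cause is breakdown in the GC inlet, which worsens as matrix accumulates. Matrix matching won't correct that drift if the standards run first. Fit a fresh deactivated liner, trim the column and bracket the samples with standards. Analyte protectants also help.

To distinguish them, split a freshly cleaned spiked extract, acidify half, and inject both immediately and again after the overnight sequence. If only the untreated half falls, it's pH. If both fall, and a freshly made standard also reads low, it's the inlet. Rising 1-naphthol supports carbaryl breakdown, but occurs either way.

If recovery is low from the outset, compare spikes added before extraction, before PSA and after PSA to locate the loss, and reduce or skip PSA if that step is responsible. Should GC remain erratic, LC-MS/MS is the fallback, particularly for carbaryl.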